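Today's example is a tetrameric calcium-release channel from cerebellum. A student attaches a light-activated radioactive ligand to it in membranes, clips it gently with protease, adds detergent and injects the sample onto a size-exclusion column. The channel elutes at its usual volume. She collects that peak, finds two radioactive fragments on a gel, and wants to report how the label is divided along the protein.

What has she actually measured? She has measured the label that stayed with the core. A clipped channel may let go of a whole domain in detergent, and that domain will elute later, among smaller proteins. The column gives little warning. For a compact particle, radius follows the cube root of mass, so a tenth less mass means only about three percent less radius. Direct evidence for this loss is sparse and comes from gradients, but a column separates loose pieces too. Here is how she checks.

First, she runs three matched samples: undigested material, the labeled digest, and a digest labeled with excess competitor present. She examines every fraction, plus anything pelleted before injection, on gels for both radioactivity and protein. An antibody would reveal only pieces bearing its epitope.

Next comes the crucial part. She identifies every competable band, wherever it elutes, by sequencing or mass spectrometry. Other proteins can bind her ligand, so competition cannot tell her whose fragment she has.

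For labeling per unit mass, she takes each fragment where it elutes and subtracts its label-to-stain ratio with competitor from the ratio without. For shares, she instead sums its competable signal across fractions, correcting for the proportion loaded. If detached pieces hold a fraction f of the channel's label, peak shares must be multiplied by (1 − f). Were f one half, every peak share would halve. Without f, she can describe only the peak.

She then checks her total against the undigested channel. She also labels and digests purified channel and loads it straight onto a gel. Extra labeled bands there suggest loss, though purification can change labeling and cleavage.

Finally, she maps labeled and unlabeled fragments, grouping precursors with products and treating gel-estimated ends as approximate. Remember that this map gives neither affinity nor site number, because crosslinking efficiency varies and distant regions can form one pocket.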